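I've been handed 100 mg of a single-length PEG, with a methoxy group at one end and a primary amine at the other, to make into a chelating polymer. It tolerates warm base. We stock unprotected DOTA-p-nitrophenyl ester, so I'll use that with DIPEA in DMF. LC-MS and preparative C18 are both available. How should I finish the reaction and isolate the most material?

The customary headache with PEG is a smear of chain lengths, but this material has only one.

That leaves the other partner, which arrives with several groups unprotected. With any such reagent, using up the substrate needn't give a single product, because the newly attached piece can itself exist in more than one state. Selecting one state throws away the others.

With small secondary amines, this ester can yield conjugates carrying one to three extra p-nitrophenyl groups on the DOTA. Their origin is unexplained, so I can only suspect that a primary amine on PEG will behave similarly. If it does, I could mistake good polymer for contaminants and cut it out.

After the amine has gone, I'll deconvolute the spectra and look for amine + 386.18, followed by up to three additions of 121.02. In the small-molecule case, stirring the reaction at 70 °C for about 3 hours turns the adducts into product. If I see them, I'll give an aliquot that treatment while it's still basic. Success should show as loss of the heavier masses, more conjugate and no degradation. In that event I'll heat the whole batch before HPLC, and if there are no adducts, I'll purify directly.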